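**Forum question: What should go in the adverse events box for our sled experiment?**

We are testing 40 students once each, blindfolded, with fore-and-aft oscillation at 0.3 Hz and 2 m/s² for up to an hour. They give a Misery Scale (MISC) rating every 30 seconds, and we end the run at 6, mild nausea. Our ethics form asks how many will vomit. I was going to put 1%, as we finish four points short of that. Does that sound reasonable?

**Best answer**

No, plan for up to about ten people retching or vomiting. Those four points describe symptoms and promise you no time. Someone can hover at one score, reach 6, and be sick before your next prompt.

1. Decide whether you can accept that, because this choice matters most. If you can't, end the run at the first rating of 5 or above, or at 4 if prevention matters more than data. Both are untested precautions that may fail. Either way, tell riders to shout out changes as they happen.

2. If you keep 6, multiply headcount by risk. A rough single-session range is 6–25%, giving you two to ten cases. Write the consent form and buy cleaning supplies for ten. At your acceleration, expect nearly everyone to reach 6 within the hour. Even at 1 m/s², about two thirds would.

3. Never prolong a run because the curve looks calm. The usual accumulation models, with fast and slow pathways, always level off and so miss a late surge. Fit MISC = a·t^b for each rider, where t is exposure time. If b exceeds 1, symptoms are accelerating and those forecasts are at their worst. A smaller b is no assurance of safety.

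4. You can still learn from shorter runs. For a steady climb, divide the final rating by its time. Model fits ending at MISC 3 can give a useful indication of susceptibility, whereas ending at 2 tells you little.

5. Pilot your rule and keep logging after the sled halts, or the very events you are counting will vanish from the file. Tally them by person and by session, and lower the cutoff if needed. No cases in n people still allows a risk of about 3/n.

These rates rest on thin evidence, mainly from young, rather susceptible men under motion like yours, so check them against your pilot.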